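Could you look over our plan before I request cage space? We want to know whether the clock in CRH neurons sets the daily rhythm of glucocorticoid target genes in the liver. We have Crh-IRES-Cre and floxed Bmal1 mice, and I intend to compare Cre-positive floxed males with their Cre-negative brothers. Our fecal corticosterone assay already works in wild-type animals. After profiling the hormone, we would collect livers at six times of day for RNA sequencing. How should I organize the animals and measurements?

Make your knockouts Crh(Cre/Cre); Bmal1(fl/fl). One Cre copy can leave BMAL1 in paraventricular CRH neurons and corticosterone rhythms intact, so you could sequence livers from mice whose clock was never removed.

1. Cross the two lines and keep Crh(Cre/+); Bmal1(fl/+) pups.
2. Cross these to Bmal1(fl/fl) mice and keep Crh(Cre/+); Bmal1(fl/fl) pups.
3. Intercross those. A quarter of the offspring will be knockouts, and the rest are one-copy or Cre-negative controls. Genotype both the wild-type and knock-in Crh alleles, because "Cre-positive" does not tell you the dose.
4. Raise Crh(Cre/Cre); Bmal1(+/+) mice to test for effects of the insertion itself. Abandon homozygosity if they are abnormal or the insertion disables Crh.
5. Before expanding, co-stain CRH and BMAL1 in one-copy and two-copy floxed mice, giving intraventricular colchicine 24 hours before perfusion. Knockouts should lose BMAL1 in CRH neurons, keep it in neighboring cells and the suprachiasmatic nucleus, and have normal CRH neuron counts. Do this yourself, since the evidence is thin, limited to males, and mixed across labs.
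6. Habituate the experimental mice for a week, allow a day of darkness, and collect feces every four hours for three more dark days. Light cycles can drive these neurons without BMAL1.
7. For each mouse and day, divide mean corticosterone at circadian times 10–18 by the mean at 22–6, with 12 as subjective dusk. Apply a Rayleigh test to peak times. Expect roughly half the normal amplitude and scattered peaks in knockouts.
8. Pool controls only if all retain BMAL1 and have similar rhythms, and then collect livers in darkness.

Scattered hormone peaks could make target genes look flat across animals, so interpret the sequencing alongside individual hormone profiles. CRH cells elsewhere are also affected, and attributing the result to the paraventricular nucleus would require local manipulation.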